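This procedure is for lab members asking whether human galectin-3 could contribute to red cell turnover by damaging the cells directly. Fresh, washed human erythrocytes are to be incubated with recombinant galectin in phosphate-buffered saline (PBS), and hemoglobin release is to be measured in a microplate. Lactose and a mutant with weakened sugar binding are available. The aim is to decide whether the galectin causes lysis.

Human red cells can reportedly lyse in a microplate with only PBS present, and by inference less with bovine serum albumin (BSA). A galectin that lowered this background could therefore match PBS despite being active.

1. Incubate 5 × 10^7 cells in 100 µL with 1 µM galectin for 1.5 h at 37°C. Include PBS, equimolar BSA, time-zero and full-lysis wells to reveal any background.
2. Test the mutant, but do not make it zero, because it may retain activity.
3. Try lactose at about 60 mM, a level at which competing sugars reduce lysis by one sugar-binding protein. Add it to baseline wells too, since it could alter them.
4. If PBS exceeds BSA, repeat with triplicate wells of an unrelated inert protein at 1 µM, because the protection might be unique to albumin. Use the protein control as zero only if the two agree, and otherwise report both baselines.
5. Score galectin clearly above both baselines as hemolytic. With the zero unresolved, score a reading no higher than PBS as hemolytic only if it rises with dose or falls specifically with lactose or the mutant.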